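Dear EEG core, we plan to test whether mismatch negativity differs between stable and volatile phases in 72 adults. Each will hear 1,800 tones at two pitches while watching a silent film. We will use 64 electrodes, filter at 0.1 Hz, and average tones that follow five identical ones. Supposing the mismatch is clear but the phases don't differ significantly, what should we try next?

Look first at how much of each recording reaches the averages, because you are selecting strictly and then comparing two differences. A subset that easily shows a large effect can be too thin to show a change in it. The change is smaller, and it collects noise from four separate averages.

Your five-tone requirement leaves roughly 50–60 trials per tone type and phase, even before artefact rejection, and the gentle filter leaves drift in them. The phase interaction will have about twice the measurement error of the overall mismatch. You could therefore obtain a handsome waveform and wrongly conclude that context does nothing.

Try requiring only two identical predecessors, and register that as the primary analysis now, before seeing any results. In both phases, count a pitch change after two or more identical tones as a deviant, and take the third tone of each run as the standard. Include central electrodes at or just before 200 ms. The evidence favours two over five for this comparison, although it comes from one paradigm in young men.

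Keep five as a sensitivity analysis and compare effect sizes and confidence intervals. If it gives a similar estimate with a wider interval, suspect low power.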